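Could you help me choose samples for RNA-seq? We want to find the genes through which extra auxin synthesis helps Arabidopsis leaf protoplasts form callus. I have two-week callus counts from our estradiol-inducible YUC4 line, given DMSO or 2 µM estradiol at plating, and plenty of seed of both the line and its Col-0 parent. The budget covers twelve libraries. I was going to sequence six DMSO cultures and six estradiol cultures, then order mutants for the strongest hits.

Hold the libraries until you know which condition improves callus over Col-0. Estradiol switches can leak, and a little extra YUC may be enough. Your DMSO cultures could already express the helpful program, so your contrast would cancel those genes and send you after mutants in responses to excess auxin.

First plate both genotypes in parallel at equal density. Include untreated wells, and give others 0, 0.1, 1 or 2 µM estradiol in 0.1% DMSO, either at plating or just before the first divisions, around day 4. The later addition may work better, though evidence is limited. Count calli per protoplast plated on day 14 across three isolations. Test the line against Col-0 under each treatment, including zero, blocking by isolation and correcting for multiple tests. Measure YUC4 by RT-qPCR alongside.

Then sequence both genotypes with vehicle and with the best induction treatment, in triplicate. If the uninduced line already beats Col-0, draw candidates from that contrast too, and confirm them in an independent line before ordering mutants.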